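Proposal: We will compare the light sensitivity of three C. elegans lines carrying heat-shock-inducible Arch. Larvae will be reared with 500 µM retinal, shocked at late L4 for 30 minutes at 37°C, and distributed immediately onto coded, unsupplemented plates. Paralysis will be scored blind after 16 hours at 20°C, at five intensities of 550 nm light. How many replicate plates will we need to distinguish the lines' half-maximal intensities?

Review: The replicate count depends on a step that comes earlier, where the supply of one component ends before its partner has been made. Whenever the first is short-lived and the second is slow to appear, there may be almost no time in which they can combine, however generous the original dose.

Here retinal ends at plate coding, when Arch production has barely begun. All three curves should lie near zero. No amount of replication will extract a half-maximal intensity from them, and three usable lines could be discarded as insensitive.

Induced Arch needs roughly 12 hours to reach full effect, whereas unbound retinal probably becomes inadequate within about 6. Rearing on retinal therefore buys essentially no paralysis. Please seed the coded plates with bacteria containing 500 µM retinal and keep them dark. If scoring must be on unsupplemented plates, transfer at 24 hours and score soon afterwards, since loaded Arch stays functional for at least a day. Pilot that schedule over roughly 1–16 mW/mm², and calculate the replicate number from its plate-to-plate variation.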